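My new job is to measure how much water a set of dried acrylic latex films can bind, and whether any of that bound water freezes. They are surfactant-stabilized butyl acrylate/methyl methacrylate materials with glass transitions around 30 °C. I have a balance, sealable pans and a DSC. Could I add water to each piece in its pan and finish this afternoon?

My trace will reflect how much water has entered the film, and entry takes days. This afternoon I would get low total bound water and no freezing bound peak, even at −60 °C. A week-soaked piece shows that peak near −45 °C on cooling.

So I need dry weights today, about a week in excess water, and new weights at loading. The gain gives total water, and subtracting free water gives total bound. I'll book next week, cool to −60 °C, and write the soak time beside every result.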